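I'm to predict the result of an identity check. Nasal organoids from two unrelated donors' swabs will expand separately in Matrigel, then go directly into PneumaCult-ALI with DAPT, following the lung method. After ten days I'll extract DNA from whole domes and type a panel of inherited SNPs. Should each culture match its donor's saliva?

A recipe from another tissue gives me pause, because it may presuppose a shape that ours lacks. Nasal organoids can stay solid where lung ones are hollow, and then grow few visible cilia, probably through lack of room. Labs differ on this, so for a beating assay I'd check whether four growth-factor-free days helped to open them.

But I'm reading inherited sequence, which is the same in basal and ciliated cells. These cultures may well beat poorly without changing a single call. I expect matches if the labels are right. I'll keep the direct switch, extract as usual, and investigate any mismatch as a possible sample mix-up.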